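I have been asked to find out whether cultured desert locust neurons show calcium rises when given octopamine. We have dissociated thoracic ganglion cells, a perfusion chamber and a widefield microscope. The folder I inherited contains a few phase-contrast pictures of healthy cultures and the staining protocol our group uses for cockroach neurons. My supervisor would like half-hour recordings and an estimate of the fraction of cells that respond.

I can only call a cell unresponsive if its dye works. Cultured migratory locust neurons quickly compartmentalize and export several common AM-ester indicators. That is one laboratory's qualitative experience, and my species may differ, but copying the cockroach recipe could leave me counting poorly loaded cells as negatives.

I will try Cal-520 AM first, since it loads migratory locust antennal lobe cultures well. After a 10-minute wash in L15 with 10 mM HEPES, pH 7.3, the cells get 8 µM dye in the same medium for 90 minutes at 30 °C. Sister dishes get our cockroach dye.

Over the full half hour, I will watch for bright specks and for dimming in fields kept dark. The deciding test is 5 µM calcimycin, given at the start in some dishes and at the end in others. This ionophore needs no octopamine receptor, so feeble responses would send me back to the loading, and weaker late ones would suggest poor retention.

If our usual dye passes, I can keep it. Either way, every recording will finish with calcimycin.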